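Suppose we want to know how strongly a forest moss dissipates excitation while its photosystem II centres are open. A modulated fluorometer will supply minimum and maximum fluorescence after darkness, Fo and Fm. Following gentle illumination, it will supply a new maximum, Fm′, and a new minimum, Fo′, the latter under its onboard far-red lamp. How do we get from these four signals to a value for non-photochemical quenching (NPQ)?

Each signal is a background plus a term proportional to fluorescence yield times measuring intensity. Quenching adds a decay route, increasing the reciprocal of the yield. For open centres, scaling that increase by Fm gives Fm × (1/Fo′ − 1/Fo), or (Fo/Fo′ − 1) × Fm/Fo.

Intensity cancels only when it stays constant, and onboard far-red can lift it slightly. With a lift factor g and background b, the instrument reports g × Fo′ + b. This larger minimum yields too little NPQ.

An inert fluorescent standard cannot change its yield, so it reveals g, while a non-fluorescent blank reveals b. Read both through several far-red cycles at the moss settings. Then g = (standard on − blank on)/(standard off − blank off).

If either responds, my first stab would be to subtract the matching blank from each reading and divide the far-red ones by g.

Nothing here forces equality with closed-centre NPQ, Fm/Fm′ − 1. Corrected open values run about a third lower in wild-type Arabidopsis, and I suspect moss has a gap too. Adopt the correction only when it also flattens a standard of another brightness.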